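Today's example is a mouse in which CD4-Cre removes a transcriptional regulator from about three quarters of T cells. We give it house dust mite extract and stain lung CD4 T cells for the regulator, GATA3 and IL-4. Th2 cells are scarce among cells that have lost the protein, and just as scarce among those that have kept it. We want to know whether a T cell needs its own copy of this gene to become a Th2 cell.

You may be tempted to say no. But ask who supplies the IL-4 that drives GATA3. Much of it comes from the responding T cells. If most cannot make it, the cells that escaped deletion may fail for lack of signal, hiding an intrinsic requirement.

First compare those escapers with separate, equally challenged control mice. If the escapers fall short, their resemblance to deleted cells is inconclusive.

Then decide the matter with mixed bone marrow chimeras. Give irradiated CD45.1 hosts equal amounts of CD45.1/CD45.2 control and CD45.2 mutant marrow, and wait at least eight weeks before challenge. The gene-sufficient fraction is one minus mutant share times deletion efficiency, so ours rises from 25% to 62.5%.

Exclude host cells and compare GATA3+ IL-4+ frequencies between donors, paired by mouse. Mutant cells that fail beside responding controls have an intrinsic defect. If both respond normally, the defect was probably environmental. If both fail, lower the mutant share and repeat.

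The evidence for this masking is limited, and IL-4 shortage is inferred, so always check that your control donor cells respond.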